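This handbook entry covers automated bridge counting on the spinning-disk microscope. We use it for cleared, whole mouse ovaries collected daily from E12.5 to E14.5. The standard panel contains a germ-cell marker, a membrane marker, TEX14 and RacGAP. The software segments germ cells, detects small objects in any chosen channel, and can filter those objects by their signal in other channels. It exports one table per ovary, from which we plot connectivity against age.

1. Detect candidates in the RacGAP channel, because it reveals young bridges that still lack TEX14.
2. Keep objects joining two germ cells in three dimensions, because RacGAP also marks remnants and ordinary midbodies.
3. Leave the TEX14 filter off. TEX14 coverage climbs from roughly half of bridges to about 90% over these ages, so filtering would manufacture a rise in connectivity.
4. Divide retained bridges by germ cells to obtain abundance.
5. Export the fraction with any TEX14 separately for each age, because it measures maturation.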